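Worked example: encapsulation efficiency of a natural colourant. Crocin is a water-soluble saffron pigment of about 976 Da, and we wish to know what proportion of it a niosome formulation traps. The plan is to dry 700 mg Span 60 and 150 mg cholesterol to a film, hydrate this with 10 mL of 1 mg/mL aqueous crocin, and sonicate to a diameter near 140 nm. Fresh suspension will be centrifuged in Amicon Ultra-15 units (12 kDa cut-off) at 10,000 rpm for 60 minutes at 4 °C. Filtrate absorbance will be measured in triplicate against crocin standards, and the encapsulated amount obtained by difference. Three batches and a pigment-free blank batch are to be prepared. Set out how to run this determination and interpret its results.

Your separation rests on a comfortable size gap: crocin is about a tenth of the cut-off, while 140 nm vesicles are fully retained. Membrane adsorption would count as encapsulation, but should be small with 10 mg of a hydrophilic pigment. A crocin-only spin will give you the recovery.

The spin needs adjusting, because 10,000 rpm is roughly 10,000 g in a typical rotor, above these units' rating of 4,000 g in swinging buckets or 5,000 g at fixed angle. Also check the label, as the usual cut-off is 10 kDa, which works equally well.

Volume matters too. With 85 mg/mL of lipid, the vesicles could enclose roughly 20 to 40% of the water, and the retentate will hold free pigment between them. Filtrate concentration alone therefore won't give you the free amount.

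With those details handled, the difference method is sound. Spin a known aliquot at the rated force, rinse with cold hydration medium until little colour passes, and measure the pooled filtrate volume. Protect it from light, dilute into range, read near 440 nm and subtract the blank batch. Efficiency is 100 × (total − free)/total, so 6 mg free out of 10 mg means 40%. Report this as vesicle-associated crocin, which includes both enclosed and bilayer-bound pigment.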